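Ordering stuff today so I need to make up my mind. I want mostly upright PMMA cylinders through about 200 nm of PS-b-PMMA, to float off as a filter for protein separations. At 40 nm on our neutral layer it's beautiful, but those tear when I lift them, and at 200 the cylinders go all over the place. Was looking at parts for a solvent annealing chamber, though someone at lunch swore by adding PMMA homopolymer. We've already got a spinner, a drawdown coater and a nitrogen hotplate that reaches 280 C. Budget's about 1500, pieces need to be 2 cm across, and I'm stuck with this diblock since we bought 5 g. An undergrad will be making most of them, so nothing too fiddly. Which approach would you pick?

I'd try two drawdown coats, which can stay upright, apparently because each orders before they merge. If one 80 to 100 nm coat anneals upright, stack two from 1 to 3% toluene solution, check the thicknesses add, then anneal for 20 minutes at 250 °C under nitrogen.

As backup, PMMA homopolymer helps cylinders stay upright and only adds a weighing step, whereas solvent annealing is fussy about humidity and timing. Order narrow-dispersity PMMA at about 1 to 1.5 times your PMMA block's molecular weight. Try 10, 20 and 30% relative to that block's mass, spinning from roughly 4% in toluene onto your neutral layer. Start with an hour at 220 to 230 °C under nitrogen.

Acetic acid then opens the pores (after deep UV for pure diblock). Check a cross-section and water flux, since the top can mislead, and lift onto a porous support to prevent tearing.

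If 200 nm won't align, float your 40 nm film straight onto a polyethersulfone membrane, so order some of those today too.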